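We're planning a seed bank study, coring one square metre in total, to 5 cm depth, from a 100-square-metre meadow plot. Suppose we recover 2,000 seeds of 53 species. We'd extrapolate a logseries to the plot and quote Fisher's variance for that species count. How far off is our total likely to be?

Your error would be calculated for material that mostly stays unexamined. Treating an extrapolation as an observation leaves out the guesswork between them, and so overstates precision.

With a diversity parameter α near 10, your total S is about 99. Fisher's variance stops growing at α ln 2, suggesting a standard error of 2.6, as though you had sorted the entire plot. From 1%, expect three to five times that, even if the seeds follow a logseries.

Instead, use your s species, n seeds, cored area a and plot area A. Write U = S − s, ω = aα/n, x = a/(a + ω) and X = A/(A + ω). The variance is approximately U + (U/α − X + x)² × α/(s/α − x), giving a standard error near 10. Quote 80 to 118 species as the 95% interval, noting that it assumes the model and doesn't allow for clumped seeds.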